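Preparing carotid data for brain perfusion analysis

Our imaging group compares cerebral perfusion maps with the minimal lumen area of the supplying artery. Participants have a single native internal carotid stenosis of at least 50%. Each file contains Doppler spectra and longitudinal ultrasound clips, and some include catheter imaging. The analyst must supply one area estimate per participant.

1. Measure the full length of the narrowing (L, mm) in diastole, in its longest view. From around 7 mm, added length goes with higher velocity at equal area, so speed alone exaggerates long stenoses. Prefer angiography, and have two observers compare any duplex lengths, which remain unvalidated.

2. Enter the highest peak-systolic and end-diastolic velocities (m/s) into A = 0.31 × L/(PSV − 2.02) and A = 0.12 × L/(EDV − 0.63). Both give mm², so substantial disagreement calls for remeasurement.

3. Withhold results if a denominator is negative or near zero, or the area exceeds the normal distal lumen, because these are unreliable. Flag lengths under about 7 mm, where the effect may be absent.

4. Omit near-occlusions, heavily calcified lesions and bilateral stenoses of at least 50%, since applicability there is unknown.

5. Refit against densitometric or intravascular ultrasound areas, because support across laboratories is inconsistent. In separate participants, look for better accuracy than velocity alone and no length-related error.

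6. Label areas as approximate, so nobody chooses treatment from them alone.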